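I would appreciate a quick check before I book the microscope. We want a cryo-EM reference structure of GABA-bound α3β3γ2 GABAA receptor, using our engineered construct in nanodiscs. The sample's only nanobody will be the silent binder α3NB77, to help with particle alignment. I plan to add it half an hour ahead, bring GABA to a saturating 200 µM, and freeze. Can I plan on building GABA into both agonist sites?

Yes, expect both sites to be filled. Mixing order is a concern for this receptor with a different nanobody, the potentiator α3NB83. When that one precedes GABA, one pocket appears closed without visible agonist. It probably shuts the pocket early, though poorly resolved GABA is also possible. Your sample contains only α3NB77, and with that silent binder and saturating GABA, the usual expectation holds.

1. Incubate the receptor with α3NB77 for your half hour.
2. Add GABA to 200 µM and freeze as you normally would.
3. Reconstruct the map, using the nanobody to help align particles and assign subunits.
4. Look at the density in each agonist site, as you would for any ligand, then fit GABA and refine.

You have no reason to spend receptor on a second mixing order or a radioligand comparison. Clear agonist density in both pockets is sufficient grounds for modeling both as occupied, whichever component entered the tube first. Book the microscope and follow your protocol as written.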